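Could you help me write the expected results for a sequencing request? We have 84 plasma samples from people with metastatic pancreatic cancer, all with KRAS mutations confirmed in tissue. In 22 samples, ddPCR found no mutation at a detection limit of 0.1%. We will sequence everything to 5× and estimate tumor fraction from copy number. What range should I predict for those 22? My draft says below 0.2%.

Predict mostly low estimates, but allow for a few reaching tens of percent. Your 0.2% assumes KRAS represents all the tumor DNA, and a single locus can be missed.

Even truly low samples may settle near 5% in ichorCNA despite low-purity settings. They may equally read below 3% or zero while containing tumor DNA. To learn which happens for you, add healthy donors outside your normal panel and patients with independently established low burden. Treat their scores as your floor, and follow up negatives well above it as plausibly real by comparing tissue copy number profiles.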